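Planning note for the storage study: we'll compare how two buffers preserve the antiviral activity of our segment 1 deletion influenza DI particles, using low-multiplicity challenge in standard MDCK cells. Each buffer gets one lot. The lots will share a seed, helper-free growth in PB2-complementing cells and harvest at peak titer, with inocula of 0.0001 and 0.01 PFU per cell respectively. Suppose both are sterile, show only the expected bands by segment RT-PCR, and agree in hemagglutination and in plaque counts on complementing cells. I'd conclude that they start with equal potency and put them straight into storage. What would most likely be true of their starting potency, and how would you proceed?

Some sources of inequality are already small. The shared seed gives both lots the same deletion, helper-free growth makes infectious wild-type virus unlikely, and sterility excludes ordinary contamination. The higher inoculum could favour new defective segments, but the clean RT-PCR patterns argue against any substantial accumulation.

The harder question is whether the matching titers measure the property being stored. Plaque counts work well for ordinary virus, where the activity of interest is initiating a spreading infection. On complementing cells, they count particles that deliver everything needed for that task. Interference asks less of a particle, because the challenge virus supplies missing functions. A particle that cannot form a plaque may still deliver its defective segment and compete, or stimulate interferon. Hemagglutination does not resolve this, since it is usually read in twofold steps and counts active and inactive particles alike. Endpoint RT-PCR shows which segments are present, but says little about their amounts.

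That gap would matter less if the lots had identical histories. However, a hundredfold difference in inoculum changes the number of replication rounds, the timing of coinfection and the time to harvest. These can shift the proportion of particles that interfere without forming plaques. A low-multiplicity challenge then runs through several cycles, which can magnify modest differences. With one lot per buffer, any such difference, including one in stability, would be inseparable from the buffer effect.

There is therefore a substantial risk that starting potency differs despite the matching tests. The 0.01 lot seems likelier to be stronger, because earlier coinfection can sustain incomplete particles, although that direction is tentative. The sound course is to pool the lots, or choose one, and divide that material between both buffers. Interference should then be measured across a dilution series at time zero, so that each buffer's losses are expressed against its own baseline.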